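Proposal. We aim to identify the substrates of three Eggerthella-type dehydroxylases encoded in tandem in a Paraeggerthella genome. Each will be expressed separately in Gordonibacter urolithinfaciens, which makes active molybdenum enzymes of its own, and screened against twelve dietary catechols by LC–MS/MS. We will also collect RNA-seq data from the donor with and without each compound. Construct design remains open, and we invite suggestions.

Review. Many readers will ask about molybdenum cofactor supply, but the host's own active enzymes show that it can make the cofactor.

I am more interested in where you cut, since you are dividing a block of genes into units expected to work alone. An enzyme's working unit can extend well beyond its subunits, to proteins that probably mature it or connect it to an electron source. Database descriptions identify these unreliably, and adjacent enzymes may share them.

Splitting this array at the obvious boundaries could therefore give three inactive strains, and you would cross true substrates off your list. I can only suspect this for Paraeggerthella, because the gene-by-gene evidence comes from Eggerthella's dopamine locus. In Gordonibacter, that enzyme requires dadhD–H, including a helicase-domain gene and a hypothetical gene, and the catechin cluster's set cannot replace them.

Let expression and position define your inserts. For each enzyme, include its regulators and every neighbour induced with it, regardless of annotation. Then inspect both ends of the array for shared accessory genes, which may be constitutive and so absent from your list of induced transcripts. Compare related clusters to fix the boundaries, and put any shared set into all three constructs, making sure that it is transcribed. Include a construct with the intact array if feasible, as it should reveal activity lost through splitting. Postpone all trimming until LC–MS/MS shows product.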